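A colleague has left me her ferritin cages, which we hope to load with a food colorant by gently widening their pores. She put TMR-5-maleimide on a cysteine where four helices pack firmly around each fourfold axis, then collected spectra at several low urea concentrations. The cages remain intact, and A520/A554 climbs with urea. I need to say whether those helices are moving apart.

More absorbance at 520 nm means more stacked dye, but that need not mean closer helices. With such stubby linkers, loosening could finally let the rhodamines pair. Precedent is slim, so the band stays an empirical marker until I test known conformations.

I will judge spacing by homo-FRET, the dye-to-dye transfer that lowers fluorescence anisotropy. I will titrate half-labeled cages alongside cages so lightly labeled that few hold two dyes. If anisotropy rises only in the half-labeled batch, and lifetimes stay equal across batches and urea levels, I can report separation.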